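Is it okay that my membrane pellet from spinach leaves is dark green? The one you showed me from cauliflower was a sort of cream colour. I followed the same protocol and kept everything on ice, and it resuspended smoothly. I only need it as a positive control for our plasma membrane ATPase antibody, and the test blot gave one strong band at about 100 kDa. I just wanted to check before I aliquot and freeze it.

Yes, that's completely normal, so go ahead and freeze it. Spinach leaves are full of chloroplasts, and their green thylakoid membranes pellet along with the other membranes. Cauliflower curd has almost no chlorophyll, which is why that pellet was cream. One strong band at about 100 kDa is just what you want for the plasma membrane ATPase.

Mix the suspension gently, make single-use aliquots of 10 to 20 µl, snap freeze them in liquid nitrogen and store them at −80 °C. Note how much you loaded on the test blot so you can repeat it, and keep the same sample heating conditions, bearing in mind that boiling can aggregate this protein. Any green running near the dye front is just chlorophyll.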